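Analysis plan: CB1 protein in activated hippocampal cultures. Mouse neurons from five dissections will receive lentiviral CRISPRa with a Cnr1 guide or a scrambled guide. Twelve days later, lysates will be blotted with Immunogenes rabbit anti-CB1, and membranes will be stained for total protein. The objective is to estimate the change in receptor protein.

The primary outcome will be the faint ~45 kDa band, which is expected to increase about two- to fivefold. The dominant ~33 kDa band, expected to remain flat, will be reported separately. Using that band or the sum could mask upregulation, since loss in a knockout does not guarantee responsiveness to activation. Each band will be measured within its linear range, normalized to total protein, and divided by its own scrambled-guide mean. Because results vary among laboratories, we will verify the pattern across dissections and corroborate any increase with a second antibody.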